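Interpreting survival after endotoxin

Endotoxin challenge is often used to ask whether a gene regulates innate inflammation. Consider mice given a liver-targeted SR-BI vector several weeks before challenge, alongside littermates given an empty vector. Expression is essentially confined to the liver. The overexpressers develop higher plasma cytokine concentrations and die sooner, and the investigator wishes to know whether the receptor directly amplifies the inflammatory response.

The customary two-group comparison cannot separate immune effects from hormone deficiency. Hepatic SR-BI can nearly empty adrenal lipid stores, probably by diverting HDL cholesterol, and blunt the corticosterone response. Evidence is limited to surgical sepsis, so check resting adrenal lipid with Oil Red O and compare corticosterone after endotoxin. Then divide both vector groups into steroid replacement and vehicle arms. Judge benefit within each group, since steroids can bring the curves together by harming controls. Improved overexpresser survival, together with low lipid and corticosterone, supports an adrenal contribution.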